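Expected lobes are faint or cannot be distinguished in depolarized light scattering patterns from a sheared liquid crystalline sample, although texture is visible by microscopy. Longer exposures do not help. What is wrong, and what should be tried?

Most likely, background light is swamping the lobes, through multiple scattering or polarizer leakage. Longer exposures amplify both along with the signal. Try these in order:

1. Check extinction with the empty cell. If it is bright, recross the polarizers, relieve window stress and block stray light. Repeat at several plate positions, since some patches of glass can throw streaks that hide lobes. If these appear, clean the glass and mask any that remain.
2. If the loaded sample looks cloudy or gives a diffuse glow, reduce the gap to 10 to 50 microns to cut multiple scattering.
3. Measure the texture spacing by microscopy. With red light, 50 micron features scatter below 1°, possibly behind the beam stop, so move the screen back. For micron-sized texture, move it closer.
4. Rotate both polarizers together until one lies along the flow, reducing transmission from overall alignment.
5. Take short exposures just after stopping, since changing texture can blur lobes.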